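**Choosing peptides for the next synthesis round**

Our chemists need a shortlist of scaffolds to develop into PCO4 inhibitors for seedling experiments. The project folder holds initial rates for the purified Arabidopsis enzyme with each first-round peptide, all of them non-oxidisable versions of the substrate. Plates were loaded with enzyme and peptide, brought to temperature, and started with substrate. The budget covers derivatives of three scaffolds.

1. **Remeasure with candidate and substrate added together before ranking anything.** During warming, the enzyme sat with a mimic. This can boost PCO4 several-fold, so the existing numbers could eliminate a useful inhibitor as an activator. Normalising to vehicle cannot repair them, because vehicle wells receive no such boost.
2. Run a six-minute preincubation at 25 °C in separate wells. Comparing orders helps distinguish priming, which raises relative rates, from slow inhibition, which lowers them.
3. Include vehicle and an unrelated peptide in both orders, since even unrelated peptides can increase activity a little.
4. Fit each curve's linear stretch, because faster reactions flatten earlier, and calculate R = candidate rate / matching vehicle rate.
5. Shortlist from simultaneous addition, requiring R below one by more than control scatter. Pooling the orders would bring the distortion back.
6. Confirm by dose-response in that order before funding synthesis. Mimics may inhibit poorly, so fewer than three may qualify.
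7. Do not tell the chemists that peptides with R near one fail to bind, because leftover enhancement can offset inhibition.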